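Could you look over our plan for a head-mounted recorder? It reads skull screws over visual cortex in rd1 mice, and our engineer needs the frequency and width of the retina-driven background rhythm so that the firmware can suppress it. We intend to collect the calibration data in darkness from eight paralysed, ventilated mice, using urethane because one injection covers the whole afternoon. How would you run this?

I would calibrate under ketamine/xylazine. Moving the electrode to the skull does not protect you from a drug that changes the rhythm. Urethane produces an attractive peak at 7-8 Hz, only about 1 Hz across. Ketamine/xylazine yields 10-15 Hz, as in isolated retina, with about 4 Hz more width, and paralysis and ventilation do not undo that.

1. Give ketamine at 87.5 mg/kg and xylazine at 10 mg/kg intraperitoneally. Leave out diazepam, and avoid isoflurane and barbiturates.
2. Work out a schedule of 10% ketamine supplements in unparalysed mice, since induction lasts only about an hour.
3. Paralyse only after establishing surgical anaesthesia and ventilation. Watch heart rate continuously and supplement at any sign of arousal.
4. Average spectra from clean five-second epochs, then fit log power as an aperiodic background plus Gaussian peaks. Width at half maximum is 2.355 standard deviations.
5. Use the median centre, and enlarge the median width to cover the spread of centres.

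These expectations rest on few mice, so leave the firmware adjustable and check it in awake animals.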